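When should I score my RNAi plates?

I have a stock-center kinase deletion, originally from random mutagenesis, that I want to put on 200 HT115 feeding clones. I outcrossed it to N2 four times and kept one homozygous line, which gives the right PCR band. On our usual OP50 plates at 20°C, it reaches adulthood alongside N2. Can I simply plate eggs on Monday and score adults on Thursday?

Hold off until you have timed it on pure empty-vector HT115 beside an independent allele. Your PCR checks one locus, and your growth data cover one food. Mutagenized stocks carry other lesions, which a new diet can expose. RB2355 has one in the copper importer gene *chca-1* that barely shows on OP50 but makes development take about twice as long on HT115, without any knockdown. With something similar, you would have no adults on Thursday. That is a single stock, so I can't give you odds, but here is how to check yours.

1. Get a second null, preferably a CRISPR deletion in your N2, and recover several homozygous lines from your outcross. A passenger mutation survives n selected meioses with probability (1 − r)^n, where r is the recombination fraction. At 5 cM, four rounds leave about an 80% chance.
2. Bleach those lines, the received stock, the second null and N2. Split the eggs between OP50 and empty-vector HT115. Don't chunk or pick worms across, because as little as 1% OP50 in the lawn can mask the defect.
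3. Record time to mid-L4 in three replicates of more than 50 worms, and keep watching for at least five days.
4. Keep deletion homozygotes that match the second null on HT115. If that null grows normally and your lines lag, suspect their background. Even a lag in every line could be linkage, and screening with the new allele is the easiest way out.
5. To pursue a persistent lag, try 10 µM copper chloride. Rescue suggests copper deficiency, but naming the gene takes mapping, sequencing and transgenic rescue. You can then pick recombinants by genotyping both loci. Don't supplement the screen, as that only hides the mutation.

Now set your scoring day from the validated line. Compare each clone with that line on empty vector, and confirm hits in the second allele.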